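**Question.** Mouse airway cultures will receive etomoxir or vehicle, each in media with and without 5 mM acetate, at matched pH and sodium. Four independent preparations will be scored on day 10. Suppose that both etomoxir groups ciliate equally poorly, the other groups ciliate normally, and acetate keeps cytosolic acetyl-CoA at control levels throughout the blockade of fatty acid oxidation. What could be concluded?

**Model answer.** The argument rests on a replacement failing to repair a defect. Such an argument collapses if the replacement causes that defect too, because its harm conceals its benefit. Acetate at this dose can suppress airway differentiation, perhaps by restraining fatty acid oxidation. Laboratories' results are mixed, so the point must be checked in the cultures concerned.

Here the design already answers it. One of the normally ciliating groups receives acetate without etomoxir, so the supplement leaves room for full recovery. It also reaches the pool under test.

The ordinary reading therefore holds. Restoring cytosolic acetyl-CoA is insufficient to restore ciliation, which argues against a shortage in that pool as the sole explanation. Report an informative negative rescue, limiting the claim to the cytosolic pool.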